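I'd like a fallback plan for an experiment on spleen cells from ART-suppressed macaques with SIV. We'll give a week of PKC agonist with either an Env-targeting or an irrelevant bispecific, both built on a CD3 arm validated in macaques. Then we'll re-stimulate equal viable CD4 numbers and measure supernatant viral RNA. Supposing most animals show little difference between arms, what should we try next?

Most people would blame poor recognition of monkey T cells, but your validated CD3 arm answers that.

I would look instead at how much is being done to the negative control. A control with activity of its own narrows the gap that you are trying to measure. Neuroscientists encounter this when sensitised neurons react to plain buffer being added: a threshold set from those reactions becomes so high that true drug responses are missed.

For you, the supposedly quiet condition is agonist plus irrelevant bispecific. If its RNA is already depressed, the active molecule will seem to add little, and you could spend months redesigning something that works.

In blood cells from people with HIV, PKC agonist alone lowers the re-stimulated readout in a subset of donors, possibly through loss or desensitisation of responsive cells. For macaque spleen that remains a suspicion, so test it before changing dose or molecule. Reserve enough cells from each animal to run vehicle and agonist-only replicates beside both bispecific arms, ideally the first time round. If agonist falls clearly below vehicle, that animal's null cannot settle killing ability. If vehicle, agonist and control agree, well above the quantification limit, this masking doesn't explain that animal's result.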